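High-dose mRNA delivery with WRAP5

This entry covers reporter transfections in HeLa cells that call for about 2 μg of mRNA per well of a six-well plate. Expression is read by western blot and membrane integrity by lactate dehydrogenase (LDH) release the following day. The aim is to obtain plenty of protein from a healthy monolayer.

Prepare the particles about a month before you need them. Last-minute mixing seems safest, but at this dose it can release a fifth or more of cellular LDH.

1. Confirm that you need the high dose, because 1 μg per 2 mL is usually harmless without aging.
2. Use 3 nmol of WRAP5 per microgram of mRNA to obtain charge ratio 5. Add mRNA to peptide, each in an equal volume of 5% glucose, rest for 30 minutes, and sonicate for five.
3. Store the finished mixture at 4 °C for 30–90 days. This is the decisive step, because assembled particles tend to become gentler while remaining active.
4. Verify a diameter of 50–90 nm by light scattering, since size drifts during storage.
5. Transfect serum-free for four hours, because earlier serum suppresses expression, then add serum to 10%.
6. Include fresh particles on the same plate and blot, because the benefit rests on little evidence. Accept the stored batch if LDH at 24 hours is lower and expression is adequate. Losing both signals suggests lost material.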